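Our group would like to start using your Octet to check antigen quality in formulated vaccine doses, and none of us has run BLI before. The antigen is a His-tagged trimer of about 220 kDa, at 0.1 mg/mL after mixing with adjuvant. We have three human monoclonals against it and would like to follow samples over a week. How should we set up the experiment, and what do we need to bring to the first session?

Capture each antibody on anti-human Fc sensors and dip into diluted vaccine, which avoids relying on the His tag.

1. Bring about 100 µg each of antigen and antibody, adjuvant alone, sensors, black 96-well plates and buffer (PBS, 0.1% BSA, 0.02% Tween 20).
2. Soak sensors for ten minutes, then load antibody at 10 µg/mL. Run a 60-second baseline and 300-second association, using 200 µL per well at 1,000 rpm.
3. Dilute doses tenfold (about 45 nM). Include an antigen standard curve, adjuvant-only blank and heat-denatured control.
4. Compare each antibody's responses on days 0, 1, 3 and 7 with freshly thawed, freshly formulated antigen. For carbomer-lecithin adjuvant at 37°C, add 2, 6, 12 and 48 hours, since it can abolish binding to HIV Env trimers within three days, though your antigen may differ.

Allow half a day initially, and tell us the adjuvant beforehand. Emulsions and liposomes usually work once diluted, but alum needs desorption or a bead-style binding assay on the particles.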